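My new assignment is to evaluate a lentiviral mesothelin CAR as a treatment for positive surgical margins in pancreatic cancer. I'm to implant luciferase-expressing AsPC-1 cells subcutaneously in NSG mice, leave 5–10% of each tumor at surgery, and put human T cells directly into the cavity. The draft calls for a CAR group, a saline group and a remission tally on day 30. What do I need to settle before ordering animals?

First, I need to know what T cells do here without the receptor. With subcutaneous U87-derived remnants this small in NSG mice, locally delivered unexpanded human T cells clear most or all tumors in about a month. Against saline, even an inactive CAR could look like a cure.

The effect isn't established in other lines, so I'll check ours. I'll match mice on residual tumor, randomize them to saline or mock cells, and image through our endpoint, keeping the donor, preparation and dose we mean to use. If mock cells often clear tumors and saline doesn't, the tally reflects CAR-independent activity.

The main experiment needs same-donor mock and irrelevant-CAR arms, activated and expanded like the product. About five days of expansion helps only partly in U87, where roughly half of controls still clear.

For an mRNA CAR, I'd begin with doses on days 0 and 5 and compare burden on days 2–8. I can't assume that window for our construct, since lentiviral CAR remissions can take five weeks to start. I'll compare log bioluminescence from the first week onward and book imaging well past day 30.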